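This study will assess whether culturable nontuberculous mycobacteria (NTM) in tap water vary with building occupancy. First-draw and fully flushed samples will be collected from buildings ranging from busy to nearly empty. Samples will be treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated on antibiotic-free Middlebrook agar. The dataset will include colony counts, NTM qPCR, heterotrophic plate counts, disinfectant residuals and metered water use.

The primary outcome will be the colony count adjusted for each sample's confirmed NTM share. CPC reduces competitors without eliminating them, so NTM may form most colonies from clean water but under a tenth from high-background water. Because background can rise as occupancy falls, raw counts could create a false trend.

1. Samples with heterotrophic counts in the thousands of CFU/mL will be flagged. This guide is not a validated threshold and will be checked against our identifications. Low water use alone will not trigger a flag.
2. Water from suspect taps will be plated at several volumes, aiming for 1 to 300 colonies. An antibiotic-containing medium will be run in parallel with a recovery control.
3. At least 10% of colonies from every sample will be selected at random. Selection will expand where NTM are rare, and zero NTM among n isolates will be reported with an upper share of about 3/n.
4. Isolates will undergo bead-beating extraction and MALDI-TOF, using a mycobacterial library and positive control. NTM, other organisms, unidentified isolates and failed subcultures will be tallied separately. Unidentified isolates will be acid-fast stained or sequenced.
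5. Adjusted CFU/L will equal presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Fractions will never be shared across buildings or flush stages.
6. Occupancy trends and building rankings will be calculated from both counts, with conclusions based on the adjusted values. Tables will state the number of isolates analyzed.

Correlation with qPCR will not count as validation, since stagnation can increase NTM and competitors together. High-background samples with low adjusted counts and high qPCR will be reported as compromised cultures, with both measurements shown. They will not be read as evidence of scarce NTM, because overgrowth and CPC lower recovery, while qPCR also detects dead cells.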